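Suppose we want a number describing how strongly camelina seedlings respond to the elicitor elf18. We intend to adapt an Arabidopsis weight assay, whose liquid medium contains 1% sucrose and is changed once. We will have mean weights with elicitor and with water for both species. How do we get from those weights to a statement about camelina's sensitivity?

A seedling's weight records its response under particular culture conditions. If T is mean treated weight and W is the matching water mean, inhibition is I = 1 − T/W, and I belongs to the plant and protocol together.

It follows that I near zero need not mean insensitivity. With flg22, most responsive breadseed poppy cultivars give no clear inhibition in refreshed sucrose medium, yet give I of about 0.25 in sucrose-free, unrefreshed medium. Arabidopsis responds under the first protocol, so its response verifies the elicitor without validating conditions for another plant.

Whether this extends to camelina or elf18 is unknown, so we need two estimates. Measure I₁ with 1% sucrose and the medium change. Measure I₂ with neither, since the poppy effect has not been traced to one factor. Hold the elicitor dose constant, give each protocol its own water controls, and repeat independently.

Reproducible inhibition under either protocol demonstrates a response, whereas a zero for I₁ alone settles nothing. We will therefore measure both before judging camelina.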